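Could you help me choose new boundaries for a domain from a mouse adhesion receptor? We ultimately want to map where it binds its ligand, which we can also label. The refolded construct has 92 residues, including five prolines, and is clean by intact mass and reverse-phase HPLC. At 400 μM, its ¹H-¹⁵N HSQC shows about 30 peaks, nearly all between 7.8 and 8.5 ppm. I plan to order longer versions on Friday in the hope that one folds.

Hold the order until you have tested this preparation for aggregation. You should see 92 − 5 − 1 = 86 backbone peaks. When folded molecules clump together, their core signals broaden away, leaving flexible segments that look like random coil. Your purity checks would normally miss such clumps.

Dilute an aliquot to about 20 μM and repeat the HSQC, then add CHAPS stepwise to about 10 mM at constant pH and temperature. Acquire much longer and inspect low contours. Count dispersed and total peaks each time, and take the mildest condition that approaches 86. If many dispersed peaks emerge, keep your construct. This rescue has limited supporting evidence, so check particle size by light scattering too. Revisit boundaries, disulfides and cofactors if a nearly full set of sharp peaks stays clustered.

For the mapping, remember that CHAPS may impede binding. Add a slight excess of unlabeled domain to ¹⁵N-labeled ligand without detergent, and watch for fading peaks as well as shifts. Aggregates can stick nonspecifically, so include a nonbinding domain and compare the affinities of receptor constructs with and without yours.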